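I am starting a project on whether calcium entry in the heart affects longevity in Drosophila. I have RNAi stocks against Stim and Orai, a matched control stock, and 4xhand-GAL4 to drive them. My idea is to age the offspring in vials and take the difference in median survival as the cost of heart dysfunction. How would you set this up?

Clip both wings from every knockdown and control fly on the day it ecloses, with equal anesthesia. Then calculate control median lifespan minus knockdown median lifespan from those flies.

Your driver also damages wings when it silences these genes, probably by acting in the wing hearts. Affected flies may get stuck, a hazard controls escape, so intact animals can overstate the cardiac cost around 2.5-fold. Evidence for that size is limited, so include unclipped groups to measure it. Finally, check whether tinC-GAL4, which leaves wings healthy, gives a deficit near your clipped result.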